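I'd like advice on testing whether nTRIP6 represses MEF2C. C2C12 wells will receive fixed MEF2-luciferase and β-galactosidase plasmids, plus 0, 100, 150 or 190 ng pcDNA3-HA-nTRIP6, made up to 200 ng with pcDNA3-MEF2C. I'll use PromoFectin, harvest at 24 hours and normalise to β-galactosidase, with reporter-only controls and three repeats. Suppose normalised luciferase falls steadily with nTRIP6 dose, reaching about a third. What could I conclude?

Luciferase here reports how much active MEF2 is available to drive the promoter, which depends on the amount of MEF2C as well as any repression. Because the MEF2C plasmid is used to make up the total, the wells receiving 0, 100, 150 and 190 ng of nTRIP6 receive 200, 100, 50 and 10 ng of MEF2C. The activator therefore falls twentyfold as the proposed repressor rises.

If nTRIP6 did nothing at all, luciferase would still be expected to fall steadily. A drop to only a third is quite compatible with that, since the response can saturate at high MEF2C doses and endogenous MEF2 in C2C12 cells supplies a baseline. The confound is easily large enough to explain the entire effect. Normalising to β-galactosidase corrects for transfection efficiency, and reporter-only wells establish the baseline, but neither separates repression from withdrawal of the activator. A fall clearly below that baseline would be suggestive, though it would be a different observation from the dose trend.

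The result would therefore not show that nTRIP6 represses MEF2C, nor would it exclude repression. The experiment should hold MEF2C at a fixed, non-saturating dose, titrate nTRIP6 and make up the total with empty pcDNA3. An immunoblot should confirm that MEF2C protein stays constant, and a reporter with mutated MEF2 sites should test specificity. A dose-dependent fall under those conditions would support repression of MEF2C-driven transcription.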